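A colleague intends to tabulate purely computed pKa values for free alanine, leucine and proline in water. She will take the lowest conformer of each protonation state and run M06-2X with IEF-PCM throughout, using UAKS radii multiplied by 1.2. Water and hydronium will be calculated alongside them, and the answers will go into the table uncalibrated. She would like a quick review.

The absence of calibration matters, because her setup averages about two pKa units high. D-PCM eliminates most of that excess, provided escaped charge is explicitly compensated.

She can retain M06-2X and use IEF-PCM/`6-31+G*` geometries. Every species, including water and hydronium, then needs a Gaussian 09 single point with the moderate `6-311++G**` basis and `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. The PCM input must contain the compensation keyword `ICOMP=4`, plus `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Each pKa should include the −1.74 bulk-water term. I recommend proceeding with those revisions.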